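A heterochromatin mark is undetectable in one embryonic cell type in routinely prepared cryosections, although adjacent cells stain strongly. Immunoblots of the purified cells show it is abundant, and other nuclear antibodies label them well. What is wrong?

Most likely the epitope is masked or poorly preserved in that cell type's fixed chromatin. The blot shows that the mark is present, and the neighbours show that the antibody works. Other nuclear antibodies only prove that antibodies can enter the nucleus, not that this histone tail is exposed.

1. Fixation may not suit these cells. Mouse germ cells around E11.5 can falsely appear to lack H3K9me3 unless fixed more. Post-fix sections in 4% PFA for 30 minutes at 37°C, then rinse in PBS and block. Try this first for germ cells, though it may not help other cell types.
2. Crosslinked proteins or chromatin packing may be hiding the tail. Add heat retrieval, which cryosection protocols often omit, using 10 mM citrate, pH 6, at 95°C for 10 to 20 minutes, followed by 0.5% Triton X-100. If that fails, try Tris-EDTA, pH 9, then 2 N HCl for 10 to 20 minutes with neutralisation. Acid can damage DAPI staining and co-stains.
3. An adjacent modification may block binding, as H3S10 phosphorylation does for some H3K9me3 antibodies. This is less likely if the same antibody worked on the blot. Try another clone or lambda phosphatase pretreatment.
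4. The mark may be dispersed rather than focal, although that should give dim, even staining. Check for it at higher exposure.

To tell these apart, compare untreated, post-fixed and retrieved adjacent sections, including a cell identity marker and an antibody to total H3. Recovery after either treatment points to a preparation artefact.

If sections stay negative, stain nuclear spreads or dissociated cells after brief PFA or cold methanol fixation, or use native CUT&RUN on purified cells. Meanwhile, don't score the blank nuclei as loss of the mark.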